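High cell density in a flat-mounted retina looks like evidence of health. It may only mean that dissection removed more of the thinly populated edge, raising the average while lowering the total. When preparation discards an atypical portion, even flawless measurement misdescribes the original.

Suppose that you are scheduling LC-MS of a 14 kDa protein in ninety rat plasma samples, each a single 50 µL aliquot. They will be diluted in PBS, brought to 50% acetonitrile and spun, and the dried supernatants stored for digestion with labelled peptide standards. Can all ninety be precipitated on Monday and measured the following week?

That schedule commits every sample to a separation before anyone knows what it removes, and target lost at that stage stays lost. The pellet is your trimmed edge. Any target in it lowers the reported concentration, and peptides added later cannot compensate. Retinas can be reanalysed over a shared region, but these aliquots would be spent.

In serum, water with 60% acetonitrile removes abundant proteins and leaves small ones soluble. Salt, for reasons unknown, precipitates the small ones sooner and eliminates that margin. Suspect this in rat plasma, and give Monday to a pilot:

1. Dilute 50 µL portions of spare plasma with 50 µL of pure water, without buffer or urea.
2. Test 45–70% acetonitrile in five-point steps; 150 µL gives 60%.
3. Examine both fractions by stained gel and target immunoblot.
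4. Schedule the ninety at the lowest percentage that clears albumin and retains the target.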